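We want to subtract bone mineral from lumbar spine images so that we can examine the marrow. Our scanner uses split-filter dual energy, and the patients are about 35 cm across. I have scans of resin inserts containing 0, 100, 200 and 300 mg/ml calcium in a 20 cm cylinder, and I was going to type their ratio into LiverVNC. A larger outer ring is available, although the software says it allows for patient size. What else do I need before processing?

You need that ring, because the software's size allowance is built for iodine and overcorrects calcium. Split-filter ratios start near one and can fall as the object grows. Calculated/true concentration is roughly (R_true − 1)/(R_effective − 1), so a corrected ratio that approaches or crosses one can turn vertebrae completely black or white. Sequential 80/140 kV ratios can rise instead, leaving calcium behind and concentrations about a fifth low. These trends rest on limited evidence, so measure your own.

Scan the inserts with and without the ring. At each size, fit low-energy HU against high-energy HU, and compare the slopes. Enter the patient-sized slope and switch off the iodine beam-hardening correction. Both changes matter, since the small cylinder's ratio could still cost you a couple of hundred HU with the correction off.

For the phantom, use fat and resin as basis materials and calibrate enhancement against concentration. After subtraction, every insert should resemble your calcium-free one. Residuals that climb with concentration mean the ratio is too high, and residuals that drop mean it is too low.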